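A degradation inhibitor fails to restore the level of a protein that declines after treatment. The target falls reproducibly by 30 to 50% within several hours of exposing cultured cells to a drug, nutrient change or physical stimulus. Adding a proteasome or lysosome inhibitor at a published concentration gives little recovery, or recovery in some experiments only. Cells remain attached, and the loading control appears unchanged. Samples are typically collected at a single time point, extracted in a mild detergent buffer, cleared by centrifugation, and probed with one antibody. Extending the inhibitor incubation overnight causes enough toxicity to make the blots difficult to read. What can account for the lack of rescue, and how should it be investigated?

The likeliest explanation is that the protein is being made more slowly, with its degradation unchanged. A protein with a half-life of a few hours can fall this far through reduced transcription or translation, and blocking degradation then only preserves what remains. However, a failed rescue means little until the inhibitor is shown to work during the treatment.

I'd consider these possibilities, in order:

- Synthesis has fallen. Measure mRNA by RT-qPCR and global translation with a ten-minute puromycin pulse. Metabolic labeling can test translation of the target itself.
- Inhibition is incomplete or late, which would explain occasional rescue. Add fresh inhibitor 30 to 60 minutes before treatment, starting with 10 µM MG132 or 100 nM bafilomycin, for four to six hours in total. Confirm accumulation of ubiquitin conjugates or LC3-II, respectively, in treated as well as untreated cells. Electrical stimulation may weaken a bafilomycin block, so if that is your stimulus, harvest as it ends, before LC3-II can build up again. If the drug raises LC3-II much less under stimulation, autophagy remains possible: check lysosomal pH or try ATG7 depletion.
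- The protein has become insoluble and is discarded with the pellet, which proteasome inhibition can worsen. Lyse whole cells in hot 2% SDS and sonicate.
- Modification or cleavage has removed the antibody's signal. Try an antibody against another region, and inspect the whole membrane for shifted bands or fragments.
- Another route is responsible. Combine the two inhibitors, then test caspase or calpain inhibitors if you see fragments, or examine the medium if the protein can be secreted or shed.

The quickest discriminating experiment is vehicle and treatment, each with and without inhibitor, at zero, two, four and six hours. Collect RNA in parallel, and compare supernatant, pellet and whole-cell lysate at the last point. Loss only from the supernatant means redistribution, while an earlier fall in mRNA points to synthesis. Calculate rescue against the inhibitor-only control, using three independent experiments, linear exposures and total-protein normalization, since partial recovery of a 30% drop is easily lost in blot noise.

If that leaves it unresolved, compare half-lives with a short cycloheximide chase or, better, a pulse-chase. An unchanged half-life argues against accelerated degradation. Drop the overnight incubations, since the resulting stress itself suppresses translation.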